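A treatment can wreck a specimen and still leave enough of the one thing you want to detect. Take diagnostic sequencing of tuberculosis cultures. Alkali separates DNA strands, and the enzyme that prepares DNA for sequencing needs them paired. Nevertheless, some alkaline extracts sequence well after clean-up. Nobody knows why enough usable DNA remains, and anyone arguing from chemistry alone would discard a working method.

Now try a prediction.

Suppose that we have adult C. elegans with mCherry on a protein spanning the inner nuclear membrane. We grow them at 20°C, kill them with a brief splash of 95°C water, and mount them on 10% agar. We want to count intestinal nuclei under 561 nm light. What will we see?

Again a harsh step comes before a readout that needs very little to survive, and in such cases we tend to write off too much. Heat is our alkali, and mCherry our DNA. You may be predicting dark nuclei in a glowing gut, and so would never try it.

Expect red rings in a nearly dark gut. The analogy can't give you that answer; it comes from small sets of worm images, and the mechanism is unknown. Brief heating, with no chemical fixative, almost removes gut autofluorescence at 488 and 561 nm, while membrane-anchored reporters generally stay bright and in place. A label inside the nucleus would fare poorly. Leave out levamisole, which can elongate nuclei during fixation, cool promptly, and compare the rings with those of live siblings at identical settings.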